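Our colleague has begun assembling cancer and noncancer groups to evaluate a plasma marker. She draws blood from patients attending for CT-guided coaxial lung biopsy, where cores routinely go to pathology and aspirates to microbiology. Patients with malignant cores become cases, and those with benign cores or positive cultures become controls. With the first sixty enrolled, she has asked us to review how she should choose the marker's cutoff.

The labels need attention before the cutoff does. Cores can miss something like one cancer in ten, so her controls may include cancer patients. Their correctly raised markers would look like false positives and could push her threshold too high.

For future participants, she should arrange a cell block from the aspirate. After coring, the radiologist aspirates through the introducer already in place, using a 10 mL syringe. Microbiology receives its agreed sterile portions, and the remainder is fixed in formalin and embedded in paraffin, regardless of core appearance. Malignancy in either specimen makes the patient a case. Blocks miss more cancers than cores do, but the misses overlap only partly, so the pair may leave about half as many undetected.

Existing and future controls still need confirmation through surgery, repeat biopsy or roughly two years of observation. A positive culture is insufficient because tumors can be infected.

Since the benefit is not well established across centers, she should report the proportion of confirmed cancers detected solely by the block. She can then choose her cutoff using the verified groups.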